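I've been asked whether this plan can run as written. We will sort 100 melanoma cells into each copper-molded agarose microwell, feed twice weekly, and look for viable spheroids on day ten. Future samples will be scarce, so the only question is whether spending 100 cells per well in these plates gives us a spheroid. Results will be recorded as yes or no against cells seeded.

The cells are counted going in and must then travel down a cast surface. Torn surfaces can snag whatever passes, and demolded agarose can keep a sizable share of cells from joining the aggregate for days. That may well happen here, so some spheroids could begin with only 60 or 70.

To mislead us, though, the loss would have to enter a claim about how many cells founded a spheroid. We are making none. We want to know what an outlay of 100 cells yields in these very plates, and stranded cells are part of that outlay. Either answer will stand wherever they end up. I'll approve the plan unchanged.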